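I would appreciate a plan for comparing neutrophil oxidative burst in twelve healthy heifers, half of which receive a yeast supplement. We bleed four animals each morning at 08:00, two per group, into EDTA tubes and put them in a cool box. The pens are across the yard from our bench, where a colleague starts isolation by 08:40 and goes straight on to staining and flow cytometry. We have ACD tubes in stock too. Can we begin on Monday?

Yes, begin on Monday as planned. Storage becomes a concern when cattle blood waits more than about three hours before isolation, as it does when morning tubes are refrigerated until evening. Neutrophils then become apoptotic despite the cold. Your colleague starts within 40 minutes of the first bleed, so that problem does not arise, and you need no transport changes or storage trial. Keep the EDTA tubes, since ACD offers no overall viability advantage.

Alternate supplemented and control animals as you bleed, keep sampling at the same time relative to feeding, and note the collection and isolation times as usual. Use one stated glucose concentration in the assay medium throughout, because glucose affects the burst.

For routine quality control, identify neutrophils with a granulocyte marker and report the fraction negative for both annexin V and propidium iodide. Measure burst in stimulated and unstimulated aliquots from each heifer. Then compare the groups with the animal as the experimental unit and sampling day as a block. You can read the result as a comparison of fresh cells.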